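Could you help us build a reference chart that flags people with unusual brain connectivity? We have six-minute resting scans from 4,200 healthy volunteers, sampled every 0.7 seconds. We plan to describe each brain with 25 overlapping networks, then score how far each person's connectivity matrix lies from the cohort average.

Revisit the decomposition before scoring anyone. Coarse modes squeeze distinct signals into one time course, probably producing spurious edges that make ordinary people look unusual. Fit stochastic PROFUMO at 100 and 150 modes, which preserves broad networks while adding overlapping subcomponents. Even with six minutes, expect sparser, much more uniform matrices. Count the surviving modes, since classic PROFUMO may retain only about 40 and upgrading alone may not help. Build the chart from all valid modes. Because the group prior could hide real outliers, confirm that split halves identify individuals using time courses regressed without it.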